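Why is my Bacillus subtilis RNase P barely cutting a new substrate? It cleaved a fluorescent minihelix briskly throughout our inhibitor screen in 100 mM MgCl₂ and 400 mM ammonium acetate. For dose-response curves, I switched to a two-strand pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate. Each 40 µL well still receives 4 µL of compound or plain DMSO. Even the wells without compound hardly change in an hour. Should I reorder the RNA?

Flat traces like these often arise when the screening solvent follows an enzyme into gentler conditions. Your wells contain 10% DMSO. Minihelix cleavage in abundant magnesium and salt can survive 30%, whereas mimic cleavage with fewer ions may tolerate just 2%.

Before reordering, run the new reaction across 0 to 10% DMSO, including 1 and 2%, and divide each initial rate by the rate without solvent. Stay where that ratio is near one. If this restricts your doses too much, remake stocks from solid in PEG 200, verifying solubility and PEG tolerance.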